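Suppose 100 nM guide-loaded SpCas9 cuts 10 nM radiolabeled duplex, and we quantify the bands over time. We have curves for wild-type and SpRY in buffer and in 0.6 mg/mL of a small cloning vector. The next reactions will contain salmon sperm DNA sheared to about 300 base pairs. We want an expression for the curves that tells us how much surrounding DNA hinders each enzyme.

The customary approach matches competitor masses and compares endpoint-normalized rates, which assumes that mass determines inhibition and that inhibition only delays cutting.

Mass fixes base pairs, and hence roughly the PAM count. It fixes neither sequence diversity nor ends. Here, 0.6 g/L divided by 300 × 650 g/mol gives 3 µM fragments, or 6 µM ends, which circular vector lacks. Whether ends cause the extra inhibition is unknown, but each DNA needs its own titration.

Now let fractions A₁ and A₂ of the target react with first-order constants k₁ and k₂. Summing their products gives

Y = A₁(1 − exp(−k₁t)) + A₂(1 − exp(−k₂t)).

Dividing by the plateau discards A₁ + A₂. Yet that sum is what changes most for wild-type: expect around 0.2 in this much salmon DNA, with k₁ near its vector value. For SpRY, Y may be undetectable, leaving no rate to fit.

Therefore, vary each competitor from 0.01 to 0.6 mg/mL alongside a blank, add enzyme last, and sample from seconds to two hours. Report free amplitudes, and compare rates where both enzymes yield product.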